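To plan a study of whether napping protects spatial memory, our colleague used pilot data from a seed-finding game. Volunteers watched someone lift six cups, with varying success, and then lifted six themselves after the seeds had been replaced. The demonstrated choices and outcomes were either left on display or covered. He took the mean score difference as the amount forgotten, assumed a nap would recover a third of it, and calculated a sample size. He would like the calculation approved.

Scores in such games come from both what people retain and what they try to do. Covering the display can lead a minority to repeat every demonstrated choice, empty cups included, even after practice and a passed comprehension check. A nap may do nothing for that habit, leaving this study underpowered.

Return to the individual choices. Set aside demonstrations in which every cup paid, and class as a copier anyone who repeated the full set on at least half the remaining trials. Try neighbouring cutoffs, and compare the share of copiers between conditions.

Next, calculate each volunteer's expected loss as (1−p)M + pF. Here M counts rewarded cups skipped, F counts empty cups repeated, and p is the chance that an undemonstrated cup pays. Estimate the gap with and without copiers. If excluding them halves it, the required sample roughly quadruples at the same variance.

Treat that as a sensitivity check, because covering affects who copies. Before fixing recruitment, pilot separate recall questions about which cups were lifted and which held seeds.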